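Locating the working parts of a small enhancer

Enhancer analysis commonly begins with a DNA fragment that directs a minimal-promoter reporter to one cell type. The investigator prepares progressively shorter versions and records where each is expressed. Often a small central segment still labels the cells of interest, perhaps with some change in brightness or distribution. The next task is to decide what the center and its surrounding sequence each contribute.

Two different tests are required, because removing flanks and replacing them can give opposite answers. Compact enhancers may interleave activating and repressing elements, and the two operations leave different spacing and junctions. A core that is active alone can thus be inactive between mutated flanks.

Choose as the reference the shortest fragment that retains specificity, allowing sequence beyond the conserved block. Alter each flank individually and both jointly, once by deletion and once by substitution of equal length. Record target and nontarget expression separately. Verify any silence in several independent lines bearing a transformation marker, with the reference examined in parallel. Investigate disagreements using a different replacement sequence and intermediate native truncations.

A core with weaker or wider expression should not stand in for the enhancer. Examine it reversed, divided and mutated in blocks, then repeat revealing mutations in the reference. State necessity and sufficiency only for the arrangements examined.

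The frequency of such disagreements has not been established. The risk is probably lower when the core matches the original in both intensity and pattern.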